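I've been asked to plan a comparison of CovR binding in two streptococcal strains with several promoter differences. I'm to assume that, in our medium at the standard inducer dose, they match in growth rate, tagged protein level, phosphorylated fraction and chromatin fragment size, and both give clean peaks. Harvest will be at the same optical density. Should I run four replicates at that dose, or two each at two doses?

Growth phase is what colleagues will query, but equal growth rates and harvest densities cover it.

I'm comparing occupancy by a protein that needs activating, and in such comparisons the total can disguise unequal working pools. Strains can differ about fivefold in CovR phosphorylation, with sites vanishing from either list. That isn't a consistent finding among labs, and I'd check it in any uncharacterised pair.

But it takes a gap in phosphorylation, and my brief specifies a match at the very dose and in the very medium I'll use. Equal totals with equal fractions give equal amounts of both forms. A second dose would cost replication with no imbalance to address.

I'll take four replicates at the standard dose, include untagged and uninduced controls, and compare enrichment at each variant promoter using identical thresholds.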